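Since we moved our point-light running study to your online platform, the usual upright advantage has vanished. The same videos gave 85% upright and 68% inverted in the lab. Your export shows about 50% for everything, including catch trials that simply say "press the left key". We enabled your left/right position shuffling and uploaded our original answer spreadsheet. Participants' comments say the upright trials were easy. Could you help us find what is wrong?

This is almost certainly a scoring mismatch, so your data should be recoverable. Chance performance on catch trials, when participants found the task easy, suggests that their responses are being compared with the wrong answers.

1. The likeliest cause is that shuffling moved the options while your spreadsheet still lists the original correct sides, making the key wrong half the time. Split accuracy by displayed arrangement. Upright scores near 85% on unswapped trials and 15% on swapped trials would confirm it. Then rescore against the displayed positions.
2. If that split shows nothing, the answers may be attached to the wrong trials. Match your spreadsheet to the export by video filename rather than row number.
3. If scores remain at chance, inspect the raw responses on "press the left key" trials. Nearly all should be left. An even mixture suggests that the column records the option after shuffling rather than the physical key, and needs converting back.

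Please pause recruitment and keep an untouched export. If it lacks positions, send it to us with your spreadsheet so we can check whether they can be reconstructed; otherwise, those trials would need rerunning. Before relaunching, define correct answers by option identity, or turn shuffling off and counterbalance sides in your spreadsheet, then check that a short run with known answers scores 100%.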